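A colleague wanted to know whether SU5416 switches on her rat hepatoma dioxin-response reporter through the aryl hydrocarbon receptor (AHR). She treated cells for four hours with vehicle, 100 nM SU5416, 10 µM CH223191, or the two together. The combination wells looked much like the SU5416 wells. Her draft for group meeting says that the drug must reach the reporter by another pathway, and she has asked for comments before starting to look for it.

The pathway search is premature, because this is how the plate is expected to look when SU5416 acts through AHR. Her reasoning assumes that a hundredfold surplus of CH223191 silences any agonist. Its effectiveness depends on the ligand, however, and it does little against SU5416, which nonetheless needs both AHR and its partner ARNT.

The decisive addition is a comparison of wild-type and AHR-deficient reporter cells. Loss of induction without the receptor would contradict her draft, and ARNT-deficient cells or competitive binding would provide confirmation.

She should also calibrate the inhibitor. That means varying CH223191 against fixed SU5416, with 1 nM TCDD in neighboring wells, and then varying SU5416 down past its EC50 with and without 10 µM antagonist. Unblocked TCDD would signal an assay fault. Blocked TCDD with an unshifted SU5416 curve would point to selectivity.

This resistance has a narrow evidence base and not every lab agrees, so those curves are her local check. Meanwhile, the slide should read, "Little inhibition by CH223191; AHR dependence not yet tested."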